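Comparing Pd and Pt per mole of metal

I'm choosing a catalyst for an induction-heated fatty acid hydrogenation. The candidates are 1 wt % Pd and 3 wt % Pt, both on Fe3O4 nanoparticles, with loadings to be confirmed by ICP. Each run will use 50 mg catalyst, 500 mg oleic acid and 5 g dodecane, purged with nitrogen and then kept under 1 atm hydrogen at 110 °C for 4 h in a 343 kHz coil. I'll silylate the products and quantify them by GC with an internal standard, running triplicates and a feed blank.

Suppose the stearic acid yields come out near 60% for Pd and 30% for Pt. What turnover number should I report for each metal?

Dividing moles of stearic acid formed by moles of metal gives about 230 for Pd and 70 for Pt. Your 500 mg of oleic acid is 1.77 mmol. The Pd run makes 1.06 mmol of product with 0.50 mg (4.7 µmol) of metal, and the Pt run makes 0.53 mmol with 1.5 mg (7.7 µmol).

That credits all the product to the noble metal, and a feed blank wouldn't reveal a contribution from the magnetite. To matter, though, the oxide would have to hydrogenate an isolated double bond at a rate approaching that of Pd or Pt. Magnetite activates hydrogen very poorly at 110 °C and 1 atm, and even a particle surface somewhat hotter than the liquid wouldn't close that gap. It can bind some oleic acid as carboxylate, but that doesn't produce stearic acid.

The simple calculation holds. Report roughly 230 for Pd and 70 for Pt, per mole of total metal over 4 h, using the ICP loadings and subtracting any stearic acid in the feed for the final figures.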